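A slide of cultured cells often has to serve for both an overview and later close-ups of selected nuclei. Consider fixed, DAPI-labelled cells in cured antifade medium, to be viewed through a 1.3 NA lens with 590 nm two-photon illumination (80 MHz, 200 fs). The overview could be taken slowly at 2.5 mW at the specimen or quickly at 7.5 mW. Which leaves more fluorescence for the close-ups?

The answer depends on bleaching per photon collected. For such slides at 2.5–10.5 mW, a threefold power increase hastens fading about three- to ninefold, and ninefold is the planning figure. Cubic scaling, at 27-fold, would condemn the quick scan unfairly.

Test three new fields at each power, with unchanged gain and no clipping, until dimming is measurable. Divide each nucleus's cumulative background-subtracted counts by its brightness in a short opening frame at 2.5 mW, and plot the fraction of fluorescence left against this value. Take the quick overview if it preserves structure and at least as much fluorescence at equal counts, and the slow one if it does not.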